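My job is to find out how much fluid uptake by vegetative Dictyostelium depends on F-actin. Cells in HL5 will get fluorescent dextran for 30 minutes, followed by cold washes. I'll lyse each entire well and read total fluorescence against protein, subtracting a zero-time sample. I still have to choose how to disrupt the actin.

Dextran stuck to surfaces would be the usual worry, but the zero-time sample accounts for that.

An actin inhibitor can leave some actin-associated structures standing, which misleads whenever the readout depends on their absence. Latrunculin B, my natural choice, does this in Dictyostelium: at 10 µM, nanotubes rise about 25-fold, perhaps held up by microtubules. For measuring transfer between cells, I would need cytochalasin D as the tube-free control.

But I am pooling the whole well. A tube can only move dextran that one cell has already swallowed into another, leaving the total unchanged. Extra tubes may well form without affecting my answer.

I'll pretreat with 10 µM latrunculin B for 20 minutes, keep it present during uptake, and compare the lysates with DMSO-matched wells.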